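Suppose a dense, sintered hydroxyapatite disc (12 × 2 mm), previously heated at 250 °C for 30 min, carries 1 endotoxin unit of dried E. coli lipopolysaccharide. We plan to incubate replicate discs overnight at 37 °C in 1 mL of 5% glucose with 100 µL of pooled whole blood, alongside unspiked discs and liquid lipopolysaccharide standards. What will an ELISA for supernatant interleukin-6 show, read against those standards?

The heating destroys pre-existing endotoxin before the spike is added. Monocytes then respond to the dried lipopolysaccharide by secreting interleukin-6, and 1 endotoxin unit in 1.1 mL is comfortably detectable in a whole-blood assay.

Hydroxyapatite binds biomolecules, so could the disc hide the endotoxin or remove the cytokine? Substantial depletion is mainly a concern with powders or porous material. This dense disc has only about 3 cm² of surface, enough for roughly a microgram of protein. The blood supplies several milligrams of plasma protein, which will coat it well before interleukin-6 appears. Endotoxin on the surface remains accessible to plasma lipopolysaccharide-binding protein and to settling monocytes, so it does not need to be extracted first. Any losses should be modest relative to ordinary assay variation.

The spiked discs should give a clear interleukin-6 response, reading at roughly 1 endotoxin unit per disc (about 0.9 units/mL) against the liquid standards, while unspiked discs stay near the blank.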